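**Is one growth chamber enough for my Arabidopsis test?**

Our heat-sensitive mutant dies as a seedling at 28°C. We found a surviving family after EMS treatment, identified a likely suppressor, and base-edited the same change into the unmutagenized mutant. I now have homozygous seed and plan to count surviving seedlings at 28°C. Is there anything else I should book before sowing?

**Best answer:** Book some slightly cooler runs too. Your surviving family may carry additional EMS variants that help it through 28°C. Without those, seedlings with a real suppressor could all die.

Step the unedited mutant down by 0.5°C until some seedlings live, measuring temperature at the plates. Sow mutant, original family and edited seed side by side at that setting, at 28°C and at the steps between. Compare surviving fractions within each setting. Half a degree can uncover partial rescue, so don't abandon the gene over failure at 28°C alone.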